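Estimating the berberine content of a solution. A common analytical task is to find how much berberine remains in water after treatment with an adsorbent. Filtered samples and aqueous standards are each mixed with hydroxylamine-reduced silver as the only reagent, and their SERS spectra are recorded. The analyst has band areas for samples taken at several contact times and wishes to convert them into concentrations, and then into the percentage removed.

The usual approach is to fit a rising calibration line and read each unknown from it, but this assumes that more berberine always gives more signal. Here berberine also controls how the silver aggregates. The signal is absent at 0.1 µM, peaks sharply near 1 µM and falls severalfold to a plateau at 10-100 µM. One intensity can therefore mean two concentrations, and successful removal can even raise the signal.

1. Using one colloid batch, prepare standards at 0.1, 1, 10 and 100 µM final, then add closely spaced points around the best. Always mix one volume of solution with nineteen of colloid, so that a 20 µM standard gives 1 µM.
2. Measure promptly at a fixed time after mixing, and integrate 1242-1308 cm⁻¹. Take repeats, expecting 5-10% scatter.
3. Record extinction spectra. The strongest band near 700 nm is a guide to the peak. Aggregation alone is not, since overdosed mixtures also aggregate. Monolayer estimates, which range from about 0.2 to 5 µM, cannot locate it either.
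4. Check that several normalised Raman bands follow the same curve, which argues against molecular reorientation as the cause.
5. Measure every unknown both as received and diluted, using fresh colloid each time. This is the decisive step. A signal that rises on dilution means the original was above the peak. An unchanged signal suggests the plateau or two points straddling the peak, so dilute further.
6. Continue until successive dilutions fall on the low-concentration side while remaining detectable. Read them against the standards, correct for all dilution, including the twentyfold mixing step, and confirm that they agree.
7. Calculate percentage removal as 100(1 − c/c₀), where c₀ is the starting concentration. Report an absent signal as below detection only after checking dilutions.

The peak position is known only coarsely, for one colloid recipe in water. Salts or material leached from the adsorbent may shift or remove it, so check with standards made in water that has contacted the adsorbent.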